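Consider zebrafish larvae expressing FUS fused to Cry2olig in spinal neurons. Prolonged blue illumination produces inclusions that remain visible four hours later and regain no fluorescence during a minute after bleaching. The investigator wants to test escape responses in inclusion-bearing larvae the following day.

Suppose material leaves with half-life h, so the fraction retained is 2^(−t/h). For six hours, that gives 99.8% after one minute but 6% after a day. Flat bleaching traces therefore cannot establish permanence. Indeed, immobile TDP-43::Cry2olig inclusions in worms can dissolve around twelve hours into darkness.

Evidence across labs is mixed and fish may differ, so count inclusions in separate cohorts over 24 dark hours. Subtracting unilluminated means D from illuminated means N and normalizing gives R(t) = [N(t) − D(t)] / [N(0) − D(0)]. Test escape while R remains near one.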